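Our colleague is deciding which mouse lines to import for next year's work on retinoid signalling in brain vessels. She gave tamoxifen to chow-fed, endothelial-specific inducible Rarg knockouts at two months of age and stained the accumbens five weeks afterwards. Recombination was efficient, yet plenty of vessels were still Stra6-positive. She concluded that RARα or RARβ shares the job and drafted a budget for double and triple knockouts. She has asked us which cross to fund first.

Neither cross is justified yet. Both assume that the remaining Stra6 shows another receptor at work, but vitamin A in chow had induced the gene long before tamoxifen. Such expression can last for weeks even when fresh induction needs RARγ almost entirely. Efficient recombination does not exclude this, and later collection may not settle it.

She should first use her existing line to remove the receptor while Stra6 is low.

1. Put the next pregnant dams on a vitamin A-free diet from embryonic day 14 through nursing. Wean onto it at three weeks and monitor weight and health. Simply lowering the vitamin at weaning does little in strongly expressing regions.
2. Inject four-week-old knockouts and Cre-negative littermates intraperitoneally with 2 mg tamoxifen on each of three consecutive days.
3. From five weeks, feed a matched diet containing 14,000 IU/kg vitamin A to restore expression in controls. Allow six or seven animals per genotype, plus others that remain depleted.
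4. Perfuse at six weeks, keeping the brainstem. Measure Stra6-positive length as a percentage of CD31-positive length in the rostral medial accumbens shell and posterior ventral cochlear nucleus. Separate strong from weak staining, since pooling can blur the difference, and use meninges and choroid plexus as staining controls.
5. Require low signal in depleted mice, and agreement between refed and continuously supplemented controls. Adjust the diet periods if either fails.
6. Compute each genotype's refed-minus-depleted gain, then dependence as 1 − (knockout gain / control gain).

The budget follows from that number. A value near one leaves little induction for other receptors to explain. A substantial knockout gain, with deletion verified, would make the crosses worth considering, although it would not identify which receptor to try first.

Her present slides remain useful for describing maintenance, which might involve different receptors. Evidence on that is thin, and survival of old protein has not been shown directly.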